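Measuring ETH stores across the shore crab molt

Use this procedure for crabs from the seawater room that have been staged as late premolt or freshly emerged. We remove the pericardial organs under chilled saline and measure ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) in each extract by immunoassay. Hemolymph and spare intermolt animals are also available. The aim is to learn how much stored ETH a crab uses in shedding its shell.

The result depends most on step 2. ETH is concentrated in small, easily lost regions, and the organs become nearly transparent and very fragile around the molt. Incomplete recovery alone can mimic about 95% depletion.

1. Map both peptides by whole-mount double immunolabeling. Expect ETH on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. CCAP occurs throughout, so it changes little when the bars are lost. Only a reference sharing ETH's location could control for recovery.

2. Score every organ for intact bars before extraction, since an extract cannot be inspected. Exclude on anatomy alone, because rejecting low readings would also discard real depletion. Report exclusions by stage, and state whether amounts are per organ or per pair.

3. Assay complete and deliberately trimmed intermolt organs to measure the artifact in your own hands. If trimming reproduces the stage difference, unscored samples cannot demonstrate depletion.

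4. Calculate 1 − (content after / content before) using only verified intact organs taken immediately before and after ecdysis. Stain a separate set to see whether terminals are present but emptied. Whether stores really fall is still unresolved.

5. Assay finely staged hemolymph, which tests release directly. Expect a peak near 2 nM just before emergence is complete and a return to baseline within two hours. Confirm co-elution with synthetic ETH on HPLC, because nonspecific material inflates titers.

6. Multiply concentration by hemolymph volume to get the circulating amount, taking 1 nM as 1 pmol/ml. This shows whether stores could supply the peak. It ignores clearance, so it cannot give the fraction released.

If completeness cannot be verified, record the amounts recovered, state that stage-dependent tissue loss could explain the difference, and give no percentage for depletion or release.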